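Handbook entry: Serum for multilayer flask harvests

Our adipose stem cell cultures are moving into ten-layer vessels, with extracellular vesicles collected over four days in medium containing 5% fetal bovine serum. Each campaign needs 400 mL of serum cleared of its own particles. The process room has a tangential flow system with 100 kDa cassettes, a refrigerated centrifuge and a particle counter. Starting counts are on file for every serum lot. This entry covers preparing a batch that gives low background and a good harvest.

1. Use polyethylene glycol (PEG) precipitation. Like a spin filter, a 100 kDa cassette holds back most serum protein, including growth factors. Its permeate can slow growth even at 10%, while viability looks normal. PEG clears particles about equally well and leaves roughly four times as much protein.
2. Add 100 mL of sterile 50% w/v PEG 6000 to 400 mL of serum. This gives 10% PEG, and higher concentrations cost more protein.
3. Hold overnight at 4°C to precipitate the particles, then spin at 1,500 × g for 30 minutes.
4. Sterile-filter the supernatant, which holds the soluble factors, and use it at 5%.
5. Count cells over four days against 4% untreated serum, which matches the dilution. Support for this recipe is limited to one cell type at 5%.
6. Process cell-free medium alongside each harvest, and subtract its particle count to estimate yield.
7. Include that blank and a PEG-only control in functional assays, because up to 0.5% PEG remains and its effects on vesicles are untested.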